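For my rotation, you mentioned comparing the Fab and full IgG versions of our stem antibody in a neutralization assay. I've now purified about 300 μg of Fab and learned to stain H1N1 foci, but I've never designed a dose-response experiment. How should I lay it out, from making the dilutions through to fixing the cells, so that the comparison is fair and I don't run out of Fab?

Compare them at equal concentrations of binding sites, counting 50 kDa per site for Fab and 75 kDa for IgG. I'd run eight threefold dilutions in duplicate on one 96-well plate of confluent MDCK cells, starting at a final 2 μM sites (100 μg/ml Fab or 150 μg/ml IgG). Include virus-only, uninfected and irrelevant antibody wells.

Make 270 μl of each at twice that concentration in serum-free infection medium, then serially transfer 90 μl into 180 μl, changing tips. This uses 54 μg of Fab, so three independent runs leave about 140 μg spare.

For each well, mix 30 μl of antibody with 30 μl of virus, diluted to give 50 to 100 foci per 50 μl of mixture. Incubate for an hour at 37°C, then put 50 μl on washed cells for another hour. Replace it with 50 μl of the matching antibody dilution plus 50 μl of 1.2% Avicel in medium, with TPCK-trypsin at 1 μg/ml final. Don't save Fab by leaving it out of this overlay, because much of a stem antibody's potency can come from limiting spread after entry. Fab can also dissociate faster, so washout would exaggerate its weakness.

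After 18 to 20 hours undisturbed, remove the overlay, rinse gently and fix in 4% formaldehyde for 30 minutes. Stain for NP and count foci with a preset cutoff, such as at least five infected cells, so that blocked spread registers as inhibition. Normalize to virus-only wells and fit four-parameter curves.

Rehearse with IgG alone first, and check your Fab on a nonreducing gel, since a little undigested IgG can dominate the result.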